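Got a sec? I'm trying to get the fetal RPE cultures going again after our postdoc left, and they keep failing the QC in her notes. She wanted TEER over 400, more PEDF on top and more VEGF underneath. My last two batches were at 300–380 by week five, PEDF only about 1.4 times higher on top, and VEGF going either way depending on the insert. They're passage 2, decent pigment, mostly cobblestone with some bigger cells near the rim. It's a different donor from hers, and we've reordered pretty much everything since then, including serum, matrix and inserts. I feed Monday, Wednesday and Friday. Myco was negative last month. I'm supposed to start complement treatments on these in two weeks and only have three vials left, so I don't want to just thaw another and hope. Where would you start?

I'd start with the serum lot, and keep the vials frozen while you test the inserts you have. These sound like nearly mature cultures, and her cutoff may partly reflect her donor.

- Serum lots strongly affect RPE maturation. Compare yours with her old lot or one that works for another RPE lab, on three inserts each, following TEER for two weeks. Check her percentage and heat inactivation too (5% is usual for maintenance).
- This donor may just be slower, especially at passage 2. If TEER is still rising, wait until weeks seven to eight.
- Your QC may differ from hers. Check whether she compared concentrations or total amounts, since unequal volumes change both ratios. Collect for 24 hours and read TEER at a consistent temperature.
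- The inserts or coating may differ. Match her membrane material, pore size and density, and matrix amount. Big rim cells suggest sparse seeding or uneven coating, so stain one insert for ZO-1. A new matrix may shift the VEGF ratio even in polarized cells, so if only VEGF keeps failing, check for basolateral BEST1 in cross-sections before rejecting the batch.

A fresh thaw won't mature in two weeks anyway, so pilot the complement work on your best existing inserts, balanced across groups by TEER, each with its own baseline. Delay anything that depends on polarized secretion.

If nothing improves, thaw one vial, compare two sera on two coatings at her seeding density, and include her donor if any cells remain.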